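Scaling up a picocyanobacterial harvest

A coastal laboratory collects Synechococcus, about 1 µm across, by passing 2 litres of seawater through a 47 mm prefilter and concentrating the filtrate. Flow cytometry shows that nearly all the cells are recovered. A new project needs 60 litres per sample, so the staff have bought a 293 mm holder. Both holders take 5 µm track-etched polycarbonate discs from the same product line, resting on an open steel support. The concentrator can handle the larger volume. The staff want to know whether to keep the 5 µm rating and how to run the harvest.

Keep the 5 µm rating and scale by filter area.

A rating needs reconsidering when a scale-up changes the type of filter. Fibrous cartridges, even pleated ones rated at 20 µm, can trap a third or more of 1 µm cells within their thickness. Anyone moving to such a cartridge should start much coarser and choose by measured recovery. Here, however, both holders take the same track-etched film. Its discrete holes are the same size at either diameter, and there is no mat of fibres for the cells to cross. The laboratory's experience with the small discs therefore applies.

1. Calculate the area ratio. From the nominal diameters, (293/47)² is about 39. Use the holders' effective areas if these are supplied.
2. Compare the loading. The volume rises thirtyfold, so each square centimetre receives about three quarters as much water as before. One disc per sample should be enough for similar water.
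3. Seat the disc without creases, rinse the system with cell-free seawater and vent trapped air.
4. Mix the sample, record its volume and set aside a little for counting.
5. Pump at no more than the established pressure and flow per unit area. Replace the disc if flow drops markedly, as it may during a bloom.
6. Concentrate the filtrate as usual, record the final volume and count both the input and the concentrate.
7. Enter the routine yield in the sample record: recovery = (recovered concentration × recovered volume) / (input concentration × input volume).

There is no reason to screen coarser prefilters for this project. The existing membrane already passes nearly all the target cells, so larger holes would mainly admit unwanted plankton and alter the size fraction. Keeping it also makes the new samples comparable with the earlier ones.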